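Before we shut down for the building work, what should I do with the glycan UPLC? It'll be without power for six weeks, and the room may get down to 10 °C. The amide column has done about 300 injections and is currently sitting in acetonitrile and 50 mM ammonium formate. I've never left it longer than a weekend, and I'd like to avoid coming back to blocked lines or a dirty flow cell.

Flush out all the ammonium formate, store the column separately and leave the instrument in salt-free solvent. Allow half a day. A room at 10 °C is fine if it stays dry.

- Replace the buffer with water and prime. Wash the column with 20 column volumes of 50:50 acetonitrile and water at about 0.2 mL/min, roughly 50 minutes for 2.1 × 150 mm. Going straight to neat acetonitrile can precipitate salt.
- Follow with 10 to 20 volumes of the maker's storage solvent, usually 90 to 100% acetonitrile. Let the column cool, plug both ends and store it at room temperature.
- Fit a union and flush all lines and the flow cell with water for 30 minutes, respecting the cell's pressure limit. Include the injector, needle wash and seal wash.
- Repeat with 50 to 70% methanol and leave that in place to prevent growth.
- Discard aqueous buffers, empty the waste, remove samples and let the autosampler warm and dry. Back up, unplug and cover against dust.

Run a dextran ladder and a familiar sample before you start, noting the pressure, so you have a benchmark. On your return, let the instrument reach room temperature before powering up, prime with water and then fresh mobile phases, and equilibrate thoroughly before repeating those runs.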